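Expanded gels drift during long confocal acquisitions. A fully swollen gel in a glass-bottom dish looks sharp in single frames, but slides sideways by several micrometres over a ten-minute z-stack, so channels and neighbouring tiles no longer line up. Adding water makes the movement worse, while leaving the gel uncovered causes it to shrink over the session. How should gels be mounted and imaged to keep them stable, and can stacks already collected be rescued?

Stick the gel to poly-lysine-coated glass and keep it humid without submerging it, because it is sliding on a film of water. Cover clean glass with 0.1 mg/ml poly-L-lysine or poly-D-lysine for 30 to 60 minutes, rinse and dry. Cut a small piece of fully expanded gel, identify the sample side, wick off the water, and lay that side down without repositioning it.

Once it grips, add a drop of water on top, put damp tissue around the dish wall, and seal the lid. Let it settle on the stage for 15 to 20 minutes. If it still creeps, use freshly coated glass and surround the edges with 2% low-melting agarose made in water, since salts shrink the gel. Acquire all channels at each plane, slow the stage moves, and overlap tiles by 15 to 20%.

Existing stacks are often recoverable because the frames are sharp. In Fiji, align slices by translation only, using MultiStackReg, and apply the same transforms to channels acquired together. Channels taken as separate stacks need individual correction and then alignment on shared features. Stitch afterwards with BigStitcher.

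Slice registration can wrongly straighten oblique structures, so compare with a quick, coarse stack if you still have the gel. Reacquire anything that shrank or is needed for precise 3D distances or colocalisation.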